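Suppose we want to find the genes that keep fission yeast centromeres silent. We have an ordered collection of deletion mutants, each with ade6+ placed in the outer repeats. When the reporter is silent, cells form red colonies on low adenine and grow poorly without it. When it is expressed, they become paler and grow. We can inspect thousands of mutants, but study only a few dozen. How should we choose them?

Most people would pick the white and pink colonies. That finds strong defects well, but pink is a poorer source of known silencing genes than intermediate growth without adenine, so you take on extra strains for no more known genes. Grade both readouts into four classes and keep the two strongest growth classes. Check the readout and cut-off by calculating the fraction of known genes in each class, making sure mild mutants get through. Unless colour wins that comparison, choose by growth, then confirm by measuring native centromeric transcripts.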